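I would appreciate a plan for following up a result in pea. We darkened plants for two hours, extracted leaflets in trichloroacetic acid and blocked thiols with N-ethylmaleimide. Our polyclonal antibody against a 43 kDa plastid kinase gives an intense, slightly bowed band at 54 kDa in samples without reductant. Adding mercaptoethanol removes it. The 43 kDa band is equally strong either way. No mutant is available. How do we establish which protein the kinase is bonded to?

Your monomer gains nothing when the intense upper band disappears. Reducing a plentiful complex should release kinase, so this favors background, although the forms could differ in transfer or detection. At 54 kDa in leaf extract, the first suspect is the Rubisco large subunit, whose nonspecific signal can increase without reductant. Loss with mercaptoethanol therefore does not prove a linkage, and surviving alkylation does not identify the band.

1. Stain the same membrane with Ponceau S and superimpose the images. If the Rubisco band has the same position and bow, treat your signal as background for now.
2. Probe unreduced strips with preimmune serum, an unrelated rabbit or other host-matched antibody, and secondary antibody alone. A matching band points to nonspecific binding.
3. Remove Rubisco from a native extract, confirm that the kinase remains, and compare it with undepleted extract without reductant.

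Support for this effect comes from few antibodies, so let your controls decide. Start identifying partners only once the band is shown to contain kinase. Meanwhile, report it as possible Rubisco background.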